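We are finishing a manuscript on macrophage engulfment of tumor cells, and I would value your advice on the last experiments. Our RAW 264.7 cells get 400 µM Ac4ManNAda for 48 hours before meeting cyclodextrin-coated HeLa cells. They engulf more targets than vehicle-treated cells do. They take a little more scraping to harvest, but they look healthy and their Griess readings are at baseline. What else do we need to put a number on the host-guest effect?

The extra scraping is the telling detail, because your cells are gripping a dish that has no cyclodextrin on it. At your dose, adamantane labeling activates RAW 264.7 cells, increasing adhesion and CD11b and raising CD86 and F-actin about as far as LPS does. Nitric oxide stays at baseline in this state, so your vehicle comparison may overstate recognition despite the Griess result.

First, stain for CD11b, CD86 and F-actin without cyclodextrin, normalizing fluorescence to vehicle. Compare your reagent with amantadine and adamantanecarboxylic acid (up to 800 µM), ManNAc (2 mM) and LPS (100 ng/mL, 24 hours). The free tags should activate partially, and ManNAc should not. The evidence for the cage being responsible is still modest, so add 400 µM Ac4ManNAc and an endotoxin assay.

Next, give one labeled batch coated, uncoated and amantadine-preblocked coated HeLa cells. Report coated minus uncoated engulfment as the host-guest effect, and confirm that blocking removes much of it.

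Finally, report labeled minus vehicle engulfment of uncoated HeLa cells as the contribution of activation.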